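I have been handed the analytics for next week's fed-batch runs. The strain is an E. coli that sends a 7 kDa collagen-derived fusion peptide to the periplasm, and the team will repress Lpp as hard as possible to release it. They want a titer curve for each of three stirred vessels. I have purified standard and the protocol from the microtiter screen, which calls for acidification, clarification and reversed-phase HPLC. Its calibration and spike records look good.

What would that protocol have to extract? With so little Lpp, the cells will shed outer membrane vesicles, and peptide probably gets enclosed in them. If they withstand acid, I could discard almost all the product during clarification. The spike records only show that free peptide is recovered. Nor can I lean on the screen, since plate samples can assay correctly while reactor samples fail. My primary assay needs detergent.

1. At each time point I will pellet the cells and keep the supernatant untreated. I must avoid acid precipitation, filters and ultracentrifugation, which may remove vesicles.
2. I will heat it in SDS sample buffer and run several dilutions on a 10–20% Tricine gel. Every gel gets a standard dilution series, and a preinduction lane will expose comigrating host proteins.
3. After Coomassie staining, I will measure only the intact band, leaving out fragments and anything beyond the standards' linear range.
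4. Band micrograms divided by microliters of original supernatant loaded gives g/L. Multiplying by the liquid volume fraction converts that to titer per liter of broth.
5. I will put the same early, middle and late samples through HPLC, and switch only if it agrees within replicate error throughout. A clear band with a tiny peak means I report the gel, checking doubtful identity by immunoblot or mass spectrometry.
6. Any change of medium, scale or knockdown strength means comparing again. Another extraction, even urea, must also match the gel.

If the assays disagree, I will blot for OmpA against a control without knockdown and estimate lysis from extracellular DNA. Raised OmpA with little lysis would suggest vesicles, which electron microscopy could confirm.

I should tell the team that densitometry is less precise and may count product that purification won't recover. The enclosure explanation is also unproven and rests on one peptide in one host.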